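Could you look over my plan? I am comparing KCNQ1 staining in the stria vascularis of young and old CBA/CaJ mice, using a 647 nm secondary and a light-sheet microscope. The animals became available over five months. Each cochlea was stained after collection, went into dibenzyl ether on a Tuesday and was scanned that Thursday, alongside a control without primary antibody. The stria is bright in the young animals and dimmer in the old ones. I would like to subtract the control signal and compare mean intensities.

A hasty reading of a bright stria can mistake solvent storage for antibody labelling. When cochleae spend more than one to two weeks in dibenzyl ether, the stria develops nonspecific fluorescence at 647 nm and especially 790 nm, which can exceed the real stain even though the dye survives.

Your samples each spent two days in the solvent, well inside the first week, when this background has not been seen. The five months of collection add nothing to that time, so go ahead as you proposed.

1. Confirm that laser power, exposure and staining conditions matched across sessions.
2. Outline the stria in equivalent cochlear turns, with the ages hidden from you.
3. Subtract the mean strial intensity of the matching control from that of each stained sample. Use controls of the same age, since old tissue can have more autofluorescence.
4. Calculate one value per mouse and compare the age groups.

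You have no reason to change solvent or repeat the clearing. Keep the same Tuesday and Thursday routine for any remaining animals.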